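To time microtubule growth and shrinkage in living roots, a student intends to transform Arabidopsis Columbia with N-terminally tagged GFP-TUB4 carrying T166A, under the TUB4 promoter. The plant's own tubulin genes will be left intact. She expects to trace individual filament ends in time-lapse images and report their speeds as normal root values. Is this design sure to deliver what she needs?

Start from how the image forms. Tagged tubulin within microtubules produces lines, while free tagged tubulin produces haze. Tracing an end requires enough of the first to stand out from the second. Wild-type GFP-TUB4 meets that requirement in shoots but stays cytosolic in roots. T166A meets it in roots too. Her isotype, tag and accession are the ones for which the fix is established, so she can expect strong filaments, perhaps with some background.

Next, the labelled subunits are part of the structure being measured. Seeing a microtubule clearly therefore does not establish that it grows at its normal speed. With the TUB4 promoter, T166A plants have no obvious growth or shape defects, but subtler effects need checking.

Three tests follow. To confirm visibility, she images her target cells beside the wild-type fusion. To confirm normal development, she compares root elongation and twisting with untransformed plants. To confirm the speeds, she measures dynamics with an independent marker. She should build the construct as designed and report rates from lines that pass all three.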